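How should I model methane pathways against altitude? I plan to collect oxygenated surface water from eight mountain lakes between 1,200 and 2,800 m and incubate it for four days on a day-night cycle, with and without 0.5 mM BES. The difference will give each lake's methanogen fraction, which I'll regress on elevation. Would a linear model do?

Your response variable depends on BES in oxygenated mountain water, where this dose boosts net methane production in roughly one incubation in three. Nobody yet knows why. Responses also change between dates, so an apparent elevation trend could reflect your sampling calendar.

Revisit each lake, and assay mcrA and methanogen 16S rRNA genes and transcripts before and after incubating. Wherever BES raises production, derive no fraction. Wherever production drops or holds level, require marker evidence, since stimulation could mask inhibition. Postpone the regression until you have those results.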